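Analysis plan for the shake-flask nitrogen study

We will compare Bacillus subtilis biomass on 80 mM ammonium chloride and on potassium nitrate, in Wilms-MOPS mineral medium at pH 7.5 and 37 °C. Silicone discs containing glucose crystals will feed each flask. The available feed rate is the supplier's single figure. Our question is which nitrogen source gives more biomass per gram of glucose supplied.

Ammonium roughly halves measurable glucose delivery in standard 96-well FeedPlates containing cell-free Wilms-MOPS under these conditions. Whether discs share this behavior is unsettled, but if so, unequal feeding would masquerade as a nitrogen effect.

We will first shake discs in three cell-free flasks per medium, matched for pH and osmolality, for 24 hours at 37 °C. We will weigh for evaporation and assay glucose. A gap clearly above 10% will trigger separate cell-free time courses, each fitted as glucose mass = rate × time + initial burst. Otherwise, one calibration in our medium will serve both groups.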